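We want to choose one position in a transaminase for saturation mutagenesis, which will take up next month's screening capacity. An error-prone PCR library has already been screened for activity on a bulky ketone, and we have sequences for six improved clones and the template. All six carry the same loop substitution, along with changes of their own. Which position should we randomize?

Start from how clones arise. A template variant too scarce for Sanger sequencing to show can take over during amplification or cloning, while its descendants collect different additional mutations. If it reaches frequency f and is neutral, each winner inherits it with probability f, so all k winners do with probability f^k. For f = 0.9 and six winners, that is about half.

Unanimity therefore means little without f, which the template cannot supply. Estimate it by sequencing about four random, unscreened library clones. If they carry the loop substitution, test the winners' other changes individually before choosing your position.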